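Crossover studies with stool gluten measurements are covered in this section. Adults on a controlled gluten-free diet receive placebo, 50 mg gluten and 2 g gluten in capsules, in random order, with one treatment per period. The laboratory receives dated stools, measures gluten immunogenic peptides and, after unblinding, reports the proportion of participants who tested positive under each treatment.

The usual practice is to start the next period once stools turn negative. This is unreliable because peptides from gram doses can resurface after several negative days, a week or more after ingestion, inflating the next treatment's rate.

1. Wait longer than a week after 2 g or a normal diet, and require negative stools as well, because negatives alone do not prove clearance. Two weeks is cautious but untested. Allow about four days after 50 mg.
2. Homogenise every stool and assay at least two aliquots, since peptides may be unevenly distributed.
3. Date positives from all earlier doses, because late and fresh excretion give similar concentrations. Provisionally allow 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g.
4. Assign only positives fitting a single window. Label overlaps "indeterminate, possible carryover", and report rates counting those cases as detected and then undetected to show the uncertainty.
5. Examine placebo periods following 2 g. Evidence for these windows is thin, and those periods reveal carryover under your own conditions.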